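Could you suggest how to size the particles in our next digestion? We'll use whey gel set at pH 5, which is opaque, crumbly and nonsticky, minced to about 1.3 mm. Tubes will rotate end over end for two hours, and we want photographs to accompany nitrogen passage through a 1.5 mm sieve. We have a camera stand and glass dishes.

Whenever a picture is meant to explain a separation, ask whether preparing the sample changes the objects being separated. Dilution can do so if the pieces adhere, by breaking up clusters that a mesh would stop. That is probably why dispersed images overpredict passage for sticky pH 3 whey mince.

This requires fragments that hold on to each other. Yours are crumbly and nonsticky, so the single fragment is the relevant unit, and pH 5 mince this fine passes essentially completely.

Use ordinary dispersed imaging. Dilute the sample in a dish, gently separate touching pieces, and photograph them against a dark background with a ruler. Convert each area to an equivalent diameter, and report the share of total area in fragments larger than 1.5 mm.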